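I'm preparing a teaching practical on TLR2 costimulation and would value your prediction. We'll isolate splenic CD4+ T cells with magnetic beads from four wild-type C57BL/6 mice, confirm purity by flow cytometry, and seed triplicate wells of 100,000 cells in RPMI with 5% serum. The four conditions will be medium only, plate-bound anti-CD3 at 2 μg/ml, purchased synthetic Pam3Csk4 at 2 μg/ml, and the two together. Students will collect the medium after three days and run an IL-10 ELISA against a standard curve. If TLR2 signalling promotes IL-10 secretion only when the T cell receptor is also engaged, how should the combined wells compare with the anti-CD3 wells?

The combined wells should contain more IL-10, since only they receive both signals. Could Pam3Csk4 produce that increase through some other receptor? It would need a contaminating ligand or substantial activity of its own outside TLR2. However, it is a defined synthetic TLR2/TLR1 agonist, so it avoids the bacterial contaminants that complicate extracted ligands, and 2 μg/ml (roughly 1.3 μM) is an ordinary dose for T cells. An off-target effect is too unlikely to alter the prediction.

Your students should see little or no IL-10 with medium or Pam3Csk4 alone, a modest amount with anti-CD3, and clearly the most with the combination, exceeding the two single-treatment responses added together.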